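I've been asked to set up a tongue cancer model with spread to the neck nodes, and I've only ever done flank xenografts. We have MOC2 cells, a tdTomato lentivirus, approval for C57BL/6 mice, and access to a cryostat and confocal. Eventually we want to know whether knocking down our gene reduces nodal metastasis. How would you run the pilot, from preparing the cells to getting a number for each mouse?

I'd pilot about ten mice with labelled cells, three with parental cells and two uninjected, to establish take rate, timing and variability. Transduce at low multiplicity, sort a polyclonal positive pool and test for mycoplasma. The parental group shows whether tdTomato, which can be immunogenic, reduces growth or spread.

Under anaesthesia with analgesia, draw out the tongue with blunt forceps and inject about 30,000 cells in 20 µl PBS into the anterior lateral submucosa, using a 30G insulin syringe. Practise with dye on cadavers, aiming for a bleb without leakage. Unlike flank tumours, these quickly impair eating, so provide soft food, weigh daily and confirm your approved endpoints cover this. Plan collections around days 10 and 14, earlier if needed.

Take the tongue and cervical nodes from both sides, avoiding the neighbouring salivary glands. Fix in 4% paraformaldehyde overnight, sink in 30% sucrose and freeze. Cut 10 µm sections throughout, staining every tenth for pan-cytokeratin and DAPI. Count only nucleated, cytokeratin-positive deposits, because macrophages and follicular dendritic cells can hold drained tdTomato in nodes with no metastasis. The latter are CD45-negative and easily mistaken for tumour, so stain neighbouring sections for CD21/35 and IgD and exclude red signal that follows their lacy networks in follicles.

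For each mouse, sum tumour area and multiply by the 100 µm spacing to get metastatic volume, scoring blind. Record positive nodes and primary size too. Use the pilot's variability to size the knockdown study against a non-targeting control, and collect that study at matched primary sizes to distinguish reduced spread from slower growth.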